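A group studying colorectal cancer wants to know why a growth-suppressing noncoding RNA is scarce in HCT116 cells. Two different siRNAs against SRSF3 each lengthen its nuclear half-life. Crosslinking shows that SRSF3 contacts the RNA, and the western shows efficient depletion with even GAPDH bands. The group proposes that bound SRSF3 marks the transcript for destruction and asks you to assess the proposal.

**What else could explain the longer half-life?**

The cells may have lost decay machinery. In HeLa, depleting SRSF3 also reduces RBM7, ZCCHC8 and MTR4, which make up the exosome adaptor NEXT. That can stabilize an RNA whether or not SRSF3 binds it, and both siRNAs would share the effect. The evidence comes from HeLa westerns, so HCT116 must be checked.

**What should the group measure first?**

They should probe knockdown and control lysates for those three proteins, SRSF3, RRP40 and GAPDH, using a dilution series of control lysate. RT-qPCR cannot substitute, because MTR4 protein can drop while its message looks normal. They should also assay a known NEXT substrate in nuclear RNA, with RRP40 depletion as a positive control.

**What may they conclude from each outcome?**

Unchanged partners and an unchanged control substrate make this explanation unlikely. If partners fall, they can claim only that SRSF3 promotes turnover, directly or indirectly. Mutating the binding sites in undepleted cells, while following nuclear and cytoplasmic RNA, would then test the direct route.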